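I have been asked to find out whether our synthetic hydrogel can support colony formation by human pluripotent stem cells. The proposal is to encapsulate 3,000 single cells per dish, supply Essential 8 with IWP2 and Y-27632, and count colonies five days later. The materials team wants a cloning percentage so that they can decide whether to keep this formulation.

These cells will be sparse and isolated in a medium without albumin. In Matrigel, human formative-like cells seeded that way die despite Y-27632, and albumin restores survival to around CloneR's level. I could therefore blame our gel unfairly. The effect may not transfer to a synthetic matrix, and results vary among labs anyway, so I need to check. I will seed triplicates with and without 1% human serum albumin, keep 10 µM Y-27632 and IWP2 in both throughout, and compare day-5 counts before giving any verdict on the formulation.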